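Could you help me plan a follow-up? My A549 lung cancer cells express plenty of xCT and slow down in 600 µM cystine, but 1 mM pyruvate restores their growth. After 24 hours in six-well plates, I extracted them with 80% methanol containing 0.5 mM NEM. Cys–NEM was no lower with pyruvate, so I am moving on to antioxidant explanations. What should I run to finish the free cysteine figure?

Keep cysteine in play. Your NEM also captures cysteine released from 2MTDC, its reversible pyruvate adduct, which can conceal sequestration entirely. Measure the irreversible triose phosphate conjugates 1DC and 3GC instead.

1. Plate parallel wells for plain extraction, NEM extraction and cell volume.
2. For standards, incubate 2.5 mM labelled cysteine separately with 1 mM dihydroxyacetone phosphate or glyceraldehyde-3-phosphate for one hour at 37°C. Quench with ten volumes of your NEM solvent.
3. Wash the plain wells twice with ice-cold saline and scrape into 500 µL of NEM-free 80% methanol. Spin cold at 17,000 × g for five minutes and dry 350 µL.
4. Redissolve in 40 µL of 80% methanol per µL of cell volume and spin again. Save some for 2MTDC before spiking equally, since the standards carry NEM.
5. Run HILIC–MS, confirm retention and fragmentation, and report conjugate-to-standard ratios as fold changes.

Falling conjugates with rising 2MTDC support sequestration if triose phosphates and conjugate export hold steady. This indirect readout has had little testing, so confirm that 0.5 µM erastin lowers it.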